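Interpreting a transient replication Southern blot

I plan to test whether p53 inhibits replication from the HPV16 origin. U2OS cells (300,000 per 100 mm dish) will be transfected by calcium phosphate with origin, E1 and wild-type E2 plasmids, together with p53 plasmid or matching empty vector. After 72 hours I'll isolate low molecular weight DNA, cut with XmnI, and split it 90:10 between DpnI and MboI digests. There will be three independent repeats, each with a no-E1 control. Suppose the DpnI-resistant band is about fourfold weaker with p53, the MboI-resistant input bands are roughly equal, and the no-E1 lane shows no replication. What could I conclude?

I start with what each band represents. DpnI destroys bacterially methylated input, leaving DNA that has replicated in the cells, while MboI destroys the unmethylated, replicated DNA and leaves the input. XmnI linearises the plasmid so that the bands can be compared. The 90:10 split is the same for both conditions, so it cancels in the ratio.

Could incomplete DpnI digestion mislead me? Surviving input would have to make up much of the signal, and the blank no-E1 lane argues against that. Unequal delivery or recovery would need to approach fourfold, which is hard to reconcile with similar input bands over three repeats. The matching empty vector also balances the DNA load.

What might not cancel is the effect of p53 on the cells themselves. It can cause arrest or apoptosis and can reduce expression from the promoters driving E1 and E2. I wouldn't treat equal input as proof of equal cell health, because some calcium phosphate DNA persists outside replicating nuclei. However, death alone would require losing roughly three quarters of the productive cells, and U2OS cells generally tend towards arrest in response to p53. Reduced E1 or E2 levels and altered cell cycling are more plausible contributors, but they concern how p53 lowers replication, and the measured decrease would still be real.

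I would conclude that p53 expression reduces E1-dependent replication from the HPV16 origin about fourfold in this transient assay, and that differences in input DNA do not explain it. I would stop short of claiming that p53 acts directly at the origin or through binding E2. For that further claim, I would check E1 and E2 levels, viability and cell cycle profiles, and ask whether a replication-competent E2 mutant that binds p53 poorly escapes the inhibition.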